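Neurons can glow beside a rabies tracer injection even in mice lacking the genetic switch that should admit the tracer. The silenced entry receptor probably leaks, and these cells get miscounted as connections. Similarly, proteins oxidised to destroy their sugars can still bind sugar-recognising receptors. Some sugars resist the treatment and may even become more exposed, so the binding can be wrongly declared independent of sugar. In both, something assumed absent seems to survive in useful amounts.

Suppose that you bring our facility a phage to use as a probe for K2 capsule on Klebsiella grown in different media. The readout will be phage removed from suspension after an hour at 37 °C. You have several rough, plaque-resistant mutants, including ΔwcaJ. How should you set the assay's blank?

A rough mutant is your equivalent of the switchless mouse or oxidised protein. Even ΔwcaJ can retain very large polysaccharide and, probably through it, take up most phage in an hour, while similar-looking mutants take almost none. Subtracting that as capsule-independent binding would understate your signal. Laboratories disagree on this, so we ask you to test your own candidates.

Compare at least two mutants with wild type at equal density, measuring adsorption at 10 and 60 minutes against cell-free tubes, but stop any cells that support phage growth before progeny emerge, both here and in the assay itself. Send us polysaccharide extracts from about 10⁹ CFU each for 12% SDS-PAGE with alcian blue. Choose a blank that lacks the large polymer, above 250 kDa, and stays near background for the whole hour.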